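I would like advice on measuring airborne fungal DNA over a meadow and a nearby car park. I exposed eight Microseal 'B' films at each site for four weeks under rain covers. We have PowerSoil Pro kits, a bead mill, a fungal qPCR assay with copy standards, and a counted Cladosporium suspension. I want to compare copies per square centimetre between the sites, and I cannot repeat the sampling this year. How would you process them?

Put the film itself into the bead tube. Your adhesive withstands milling, so you should get about as much DNA as from the same spores without film. Avoid a preliminary acetone or ethanol soak, because its dried residue may yield no signal at all.

1. Practise on spare film first, as this method has had only limited validation. Dry a tenfold Cladosporium series onto it overnight, and extract as below alongside matching liquid aliquots, clean film and reagent blanks. Look for a film-to-liquid ratio near one. The lowest load that amplifies consistently is your detection limit.
2. Take several 3 × 1 cm pieces from each field film, folding them gently with just the edges in contact.
3. Mill each in 800 µL of lysis buffer at 4.5 m/s. Use two rounds of three 45-second cycles, with 15-second breaks and ice after each round.
4. Complete the purification, eluting in about 36 µL.
5. Fit Cq = m × log10(copies) + b to your standards. Calculate total copies as 10^((Cq − b)/m) × elution volume / template volume, divide by 3 cm², and average within films before comparing sites.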